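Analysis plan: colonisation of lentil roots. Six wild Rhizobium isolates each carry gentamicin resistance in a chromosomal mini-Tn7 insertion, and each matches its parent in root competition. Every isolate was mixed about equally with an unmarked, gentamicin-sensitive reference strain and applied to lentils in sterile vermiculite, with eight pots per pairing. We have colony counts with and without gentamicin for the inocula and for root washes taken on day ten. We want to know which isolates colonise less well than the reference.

An antibiotic plate counts a strain faithfully as long as its cells still carry the resistance gene. This can fail when the gene is on a plasmid, because some wild rhizobia shed even vectors stabilised by RK2 par genes during unselected growth on roots. Their marker-free cells are then mistaken for the competitor. These six isolates carry the gene in the chromosome, where it is stably inherited, and they have already been checked against their parents. The counts can therefore be used directly, with no retention assay or correction.

1. Adjust all counts for dilution and plated volume.
2. For each pot, divide the gentamicin count by the total to obtain the isolate's final share, p. Obtain p₀ from its inoculum in the same way.
3. Calculate the competitive index as [p/(1−p)]/[p₀/(1−p₀)].
4. Average the log indices across the eight pots, calculate a 95% confidence interval, and transform back.

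An isolate whose interval lies wholly below one will be reported as a poorer coloniser than the reference under these conditions.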